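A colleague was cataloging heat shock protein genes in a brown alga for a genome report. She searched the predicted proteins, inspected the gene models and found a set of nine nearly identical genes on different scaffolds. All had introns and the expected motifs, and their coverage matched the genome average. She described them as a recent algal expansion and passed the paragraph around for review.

Her checks cannot distinguish nine algal paralogs from one gene riding in nine copies of a large endogenous DNA virus. Such passengers can have introns, intact motifs and ordinary coverage.

She should align the surrounding DNA, extend any shared sequence to its ends, and search its consensus for viral polymerase, capsid and envelope genes. Dividing the nonoverlapping assembly length matching that consensus by the consensus length gives the unit's copy number. About nine viral units would point to passengers. Each gene confirmed inside one should then leave the host tally and be listed separately.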